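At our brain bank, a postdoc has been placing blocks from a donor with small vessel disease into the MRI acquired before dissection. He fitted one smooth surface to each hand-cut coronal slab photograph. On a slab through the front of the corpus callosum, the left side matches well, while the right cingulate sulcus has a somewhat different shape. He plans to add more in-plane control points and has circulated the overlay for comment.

Extra control points would probably disguise the error. A sulcus with a different pattern suggests that the right side is being sampled at the wrong depth. Hemispheres can apparently shift past one another while the gap between them changes, and his surface cannot jump between their levels.

He should rerun the slab once with a left 3D MRI mask and once with a right one, minimizing the distance between modality independent neighborhood descriptors. Each run should progress from rigid to affine to in-plane deformation, keeping roughly 32 control points. It must end by adjusting those points in depth and within the plane together, which lets spurious stretching relax. Real depth displacements can reach 6 to 7 mm, so the bounds must admit that much.

To keep the callosal block seamless, he should compute T = wT_left + (1 − w)T_right. He can try easing w from one on the left to zero on the right, then check callosal overlap and look for folding in the Jacobian.

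Only visual evidence backs this blend. Independently marked vessels would let him measure whether placement improves.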